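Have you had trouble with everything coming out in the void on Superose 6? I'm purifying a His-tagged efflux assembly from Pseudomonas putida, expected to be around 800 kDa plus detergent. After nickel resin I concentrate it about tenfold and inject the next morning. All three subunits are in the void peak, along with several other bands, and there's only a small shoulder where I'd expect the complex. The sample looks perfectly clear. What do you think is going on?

Most likely the complex is aggregating during concentration and the overnight wait in imidazole. An 800 kDa assembly should run well within the Superose 6 range, even with detergent, and soluble aggregates can look perfectly clear.

Next time, elute in a small volume, desalt promptly and inject the same day. If you must concentrate, use a 100 kDa cutoff, stop at two- to threefold and mix between short spins. Try pH 7.5, 300 mM NaCl and 10% glycerol, with detergent throughout (0.03% if DDM). Running buffer with too little detergent would also cause this.

The extra bands raise a second possibility, that incompletely solubilised membrane fragments are coming through the nickel step. Extract at about 5 mg/mL protein in 1% detergent and clear at 100,000 g for 45 minutes. If the void's A260 exceeds its A280, add Benzonase and magnesium at lysis.

To distinguish these, inject fresh unconcentrated eluate, freshly concentrated eluate, and an unconcentrated aliquot held overnight, blotting fractions if the UV is weak. A void that grows identifies the damaging step. One present from the start points to extraction, and negative stain will distinguish vesicles from clumps.

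If it still aggregates, try LMNG or GDN, or exchange into amphipol or peptidisc before concentrating. Check the shoulder for all three subunits too, since it may already be usable.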